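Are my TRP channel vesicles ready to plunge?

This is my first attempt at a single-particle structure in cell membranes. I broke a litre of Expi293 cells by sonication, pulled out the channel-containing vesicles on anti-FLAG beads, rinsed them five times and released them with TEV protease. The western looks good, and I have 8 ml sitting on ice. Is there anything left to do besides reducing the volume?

Yes, put them through gel filtration. Rinsed beads can still yield murky images, probably from protease and other small leftovers that spin filters remove unreliably. Concentrate to 0.5 ml, spin briefly, and inject onto a cold Superose 6 Increase 10/300 in elution buffer. Your vesicles will outrun the leftovers and emerge together in the void, around 8.5–9 ml. Take that peak down to about 30 µl and plunge right away. Contrast and distribution can improve markedly, though evidence is sparse, so compare against some untreated eluate at matching concentration and ice thickness.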